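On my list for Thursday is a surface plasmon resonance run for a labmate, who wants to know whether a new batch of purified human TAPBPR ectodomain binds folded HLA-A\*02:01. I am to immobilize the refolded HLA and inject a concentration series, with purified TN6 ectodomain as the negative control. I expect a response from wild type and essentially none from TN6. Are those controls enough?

The control worth a moment's thought is TN6, because its suitability depends on the assay. When overexpressed inside tapasin-knockout human cells, it still restores surface MHC-I, so it fails as a negative for that kind of rescue. For a cellular editing screen, I would move the luminal domain onto the HLA-G transmembrane domain, where TN6 stops rescuing.

Thursday's measurement is binding between purified TAPBPR and folded HLA-A\*02:01. That is exactly the interaction TN6 disrupts. Its behavior in cells takes nothing away from its value on the chip, and a membrane anchor has no role in this experiment.

What remains is routine care. I will put both ectodomains into the same running buffer, inject them at matched concentrations over the same surface, and subtract the reference channel and buffer blanks. A response that grows with wild-type concentration while TN6 stays near baseline will count as specific binding by the new batch.

I am keeping TN6 as the negative control and booking the instrument as planned.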